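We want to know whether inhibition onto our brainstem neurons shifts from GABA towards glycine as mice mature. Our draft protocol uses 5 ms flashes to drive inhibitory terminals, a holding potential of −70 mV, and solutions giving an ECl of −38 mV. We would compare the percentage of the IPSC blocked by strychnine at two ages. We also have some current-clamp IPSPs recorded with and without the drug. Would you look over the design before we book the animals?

Replace the single holding potential with a voltage series in every neuron, and compare the ages by slope conductance.

Percentage block depends on driving force as well as on receptors:

I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly).

Whole-cell dialysis does not guarantee that the last factor is one. The reversals may differ by 10–15 mV and fall up to around 30 mV negative to your calculated value. Suppose they were −66 mV for GABA and −54 mV for glycine. Equal conductances would then give a 1:4 current ratio. If the reversals changed with age, you could mistake that for a transmitter switch. Not all preparations show a gap, so check at both ages.

1. Use caesium and QX-314 in the pipette. Randomize 800 ms steps over −105 to +15 mV in 10 mV increments, and flash 600 ms into each. Acquire four rounds, spacing trials by 10 seconds.
2. Acquire the series again with strychnine, and finally with gabazine as well to verify full block.
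3. Flatten each baseline by subtracting a cubic fitted around the response, omitting the roughly 100 ms it occupies.
4. Average from 4 to 20 ms after the flash begins.
5. From each command, subtract the junction potential and the series resistance error, which is total current times uncompensated resistance.
6. Fit splines against corrected voltage. Use the strychnine curve for GABA and its difference from control for glycine.
7. Record where each crosses zero, and calculate g_GABA/(g_GABA + g_gly) from their slopes at −60 mV.
8. Compare this with the current fraction near +15 mV, where unequal reversals matter much less.

Should the reversals prove identical, your original ratio is sufficient. Keep the flash and window constant and report them, as longer flashes favour GABA. Distal synapses can still be underestimated. Leave the IPSPs out of this calculation, because voltages add nonlinearly and cannot yield conductance shares.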